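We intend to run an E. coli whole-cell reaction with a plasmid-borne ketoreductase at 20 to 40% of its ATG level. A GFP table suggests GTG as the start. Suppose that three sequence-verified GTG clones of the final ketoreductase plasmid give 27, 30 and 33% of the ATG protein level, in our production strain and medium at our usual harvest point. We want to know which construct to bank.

Begin with how a table entry arises. Let P(c, g) be the background-corrected output of construct g with start codon c. The table reports

T(c) = P(c, GFP) / P(ATG, GFP).

The reaction depends on another ratio:

R(c) = P(c, ketoreductase) / P(ATG, ketoreductase).

Setting R equal to T assumes that changing the gene multiplies every codon's output by one factor, which then cancels. That assumption fails among plasmid-borne GFP, RFP and lacZ in E. coli, where even canonical starts can shift about twofold relative to ATG behind identical upstream sequences. So when T is all you have, you must measure R, or randomize the start and screen for the output required.

Here R has been measured directly, using verified clones of the actual plasmid under production conditions:

R(GTG) = (0.27 + 0.30 + 0.33) / 3 = 0.30.

Every clone falls between 0.20 and 0.40. T appears nowhere in this calculation, so whether the table transfers has no bearing on the choice, and a library is unnecessary. Bank the GTG construct.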